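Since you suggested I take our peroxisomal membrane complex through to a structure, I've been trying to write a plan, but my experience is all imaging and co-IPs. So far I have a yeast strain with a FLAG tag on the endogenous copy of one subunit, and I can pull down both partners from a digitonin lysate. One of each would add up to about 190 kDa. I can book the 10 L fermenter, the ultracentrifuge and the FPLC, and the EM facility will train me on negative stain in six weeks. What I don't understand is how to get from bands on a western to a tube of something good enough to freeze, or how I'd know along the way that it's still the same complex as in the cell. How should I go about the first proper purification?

I'd scale up your FLAG pull-down and add size exclusion, rehearsing on 2 L first. Work at 4 °C and save samples throughout.

1. Grow 10 L, inducing peroxisomes overnight with oleate if a pilot improves yield.
2. Cryomill or bead-beat in 50 mM HEPES pH 7.5, 150 mM NaCl and protease inhibitors. Clear at 3,000 g, then pellet membranes at 100,000 g for an hour.
3. Extract for an hour in 1% digitonin at 5 mg/mL protein, then ultracentrifuge again.
4. Bind to 0.5 mL anti-FLAG resin for two hours. Wash in 0.02% GDN, which behaves better on grids, and elute with 0.2 mg/mL 3×FLAG peptide added. If partners dissociate, use 0.1% digitonin.
5. Concentrate (100 kDa cutoff) and run a Superose 6 in the same detergent.

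Look for a symmetrical peak containing all three subunits on a stained gel, confirmed by mass spectrometry, then uniform particles in negative stain. Detergent will make it look larger than 190 kDa.

Your best running check is a blue native western, where purified complex should migrate like that in fresh lysate. A new band at twice the size suggests artificial pairing in detergent. If you see one, 200 mM arginine from extraction through elution may reduce it, but recheck that the complex stays intact. Also confirm that the tagged strain grows normally on oleate.

Expect tens of micrograms. Ordinary grids take 3 µL at 2 to 5 mg/mL, but carbon or graphene oxide supports can work near 0.1 mg/mL. If you're still short, overexpress all three subunits together.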